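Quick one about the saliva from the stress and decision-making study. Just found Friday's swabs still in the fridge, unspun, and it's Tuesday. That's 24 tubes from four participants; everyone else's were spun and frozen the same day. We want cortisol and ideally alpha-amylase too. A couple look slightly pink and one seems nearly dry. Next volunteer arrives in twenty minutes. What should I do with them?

Keep them, as they're very likely usable. Cortisol holds up well for four days in the fridge, and amylase usually does too. Spin them now with your usual settings (typically 1,000 g for two minutes for Salivettes) and freeze them with the others. If that would rush your volunteer's session, leave them cold and do it straight afterwards, since another couple of hours won't matter much. Make two aliquots where volume allows.

Pink suggests blood, which can inflate cortisol. Mark those tubes and plan to exclude them under the same rule as any other visibly bloody sample. If they're crucial time points, a transferrin assay can check the contamination.

Give the dry swab a second, longer spin, but don't add water or buffer. If you get only a little, prioritise cortisol, which often takes about 25 microlitres per well. Amylase is run diluted, so a spare 10 microlitres may do. If nothing comes out, record it as missing.

Log the tube IDs, fridge temperature and delay today. Later, assay each person's samples on one plate and run the analysis with and without these four people, particularly for amylase.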